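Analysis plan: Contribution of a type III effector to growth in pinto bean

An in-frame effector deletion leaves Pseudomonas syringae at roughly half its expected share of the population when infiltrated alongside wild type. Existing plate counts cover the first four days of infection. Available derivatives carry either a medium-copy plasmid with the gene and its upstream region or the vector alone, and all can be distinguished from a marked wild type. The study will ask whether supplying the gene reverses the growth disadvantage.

Judge complementation at day 14, in the late, symptomatic plateau, and treat days 4 and 7 as secondary. Plasmid rescue can become detectable long after the defect does, so stopping when the mutant first falls behind risks wrongly rejecting the gene's role.

**Timing.** Leaves will receive 5 × 10⁴ CFU/ml, with enough plants inoculated for every harvest. A wild-type curve will first confirm that the dates cover rapid growth, plateau entry and late plateau. Because evidence for the delay is sparse and comes from one strain and host, all dates will be reported.

**Design.** The native-promoter construct will be tested first, as constitutive expression may be ineffective or costly. The deletion, complemented and vector-only strains will each be paired 1:1 with wild type. Three independent experiments will each supply at least three replicates per pairing per date. Plasmid retention will be measured at each harvest.

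**Outcome.** The response will be log CI, where the competitive index CI equals the test/wild-type ratio in the leaf divided by that in the inoculum.

**Interpretation.** Each day's complemented CI will be compared with the deletion's CI and with 1.

- A value not significantly above the deletion's will be reported as no detectable rescue.
- A value above the deletion's but below 1 will be reported as partial rescue.
- A value above the deletion's and indistinguishable from 1 will be reported as consistent with full rescue.

Confidence intervals will accompany all estimates, since imprecision alone can conceal a difference from 1. If the deletion is no longer attenuated at day 14, that endpoint is uninformative, and rescue must be assessed while the defect persists.

**Contingency.** If rescue remains absent, construct-bearing wild type will compete against plain wild type in leaves and rich medium. A leaf-only penalty will suggest an infection-specific effect, and a penalty in medium will suggest burden or toxicity. Independently constructed deletions and single-copy chromosomal complementation, with its own time course, will follow.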